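A resource shared among more users leaves less for each. Consider a bacterium that makes a distant fungus produce pigment on agar. When the fungus grows densely, the colour barely shows, possibly because the diffusing signal is divided among too many cells. Keeping the fungus sparse makes the response visible.

Consider also a rapid test whose gold-labelled antibody and test-line antibody recognise the same site. The labelled one meets the target first and probably fills those sites, so adding more can weaken the line. Antibodies that recognise different sites avoid the contest.

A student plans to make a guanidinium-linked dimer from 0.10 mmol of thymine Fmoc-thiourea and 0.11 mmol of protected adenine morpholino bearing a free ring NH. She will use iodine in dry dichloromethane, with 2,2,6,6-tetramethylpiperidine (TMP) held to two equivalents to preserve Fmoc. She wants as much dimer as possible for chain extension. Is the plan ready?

Look for a second user of something scarce.

| Part | Agar | Strip | Flask |
|---|---|---|---|
| Supply | Signal | Target sites | Carbodiimide from the thiourea |
| Intended user | Any one cell | Test-line antibody | Morpholino NH |
| Rival | Other cells | Labelled antibody | TMP's NH |
| Symptom | Faint colour | Weak line | Low yield |

The plan will waste monomer, even if the thiourea vanishes completely. Rationing TMP resembles thinning the fungus, but it leaves a rival in the flask. The better model is changing to an antibody that doesn't compete.

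Analogy can't tell you whether so crowded an amine will react. In fact, TMP traps the carbodiimide well enough that its adducts are the major side products. Replace it with N-ethylmorpholine, a tertiary amine that cannot form a stable guanidine. Use it generously, because a large excess raises the yield without removing Fmoc. As a starting point, add 0.12 mmol of iodine to the dissolved morpholino, then 1–2 mmol (127–253 µL) of N-ethylmorpholine, and finally the thiourea.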